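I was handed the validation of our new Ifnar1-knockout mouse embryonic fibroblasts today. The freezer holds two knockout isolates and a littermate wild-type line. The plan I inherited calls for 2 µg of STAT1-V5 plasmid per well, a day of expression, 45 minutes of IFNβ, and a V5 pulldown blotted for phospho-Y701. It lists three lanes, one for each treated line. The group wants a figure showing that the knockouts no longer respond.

This plan counts on empty knockout lanes, and I cannot promise those. Removing IFNAR1 deals with any type I interferon provoked by the DNA, but abundant STAT1 can become phosphorylated anyway. The V5 beads would recover it, and I might reject a perfectly good knockout. The evidence is narrow and labs differ for unknown reasons, so I need to see what our cells do.

Nothing in the question requires V5. I will make the main figure from endogenous STAT1 in untransfected cells, with an untreated partner for every treated lane.

If the group still wants the tag, I will pilot 2, 0.5, and 0.1 µg alongside empty vector in each line, with and without IFNβ. I will read the inputs, keeping tagged and native STAT1 separate and trusting neither as a baseline. Dose-dependent signal in knockouts would suggest overexpression, whereas vector-induced signal restricted to wild type would suggest secreted interferon.

My score will be treated phospho/total divided by untreated phospho/total. I want wild type well above one and faint knockouts near one. Less plasmid may achieve that, but I must verify it.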